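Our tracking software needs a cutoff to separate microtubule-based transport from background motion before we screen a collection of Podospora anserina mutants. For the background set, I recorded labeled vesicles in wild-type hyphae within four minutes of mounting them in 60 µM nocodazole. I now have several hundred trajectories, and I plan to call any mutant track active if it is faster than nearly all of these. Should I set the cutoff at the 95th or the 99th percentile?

Titrate nocodazole up to 350 µM in a strain with fluorescent tubulin before choosing either percentile. Your 60 µM is close to what budding yeast receives, whereas Podospora needs about 350 µM for immediate depolymerization and still has bundles at half that. Your fastest background tracks may therefore be real microtubule transport. They would raise the cutoff and cause active runs to be missed throughout the screen.

Start from a 10 mg/mL (33 mM) solution in DMSO, because a 10 mM solution would put the top dose at 3.5% solvent. Make roughly twofold dilutions from 350 down to 30 µM just before use, checking for precipitate and keeping DMSO near 1.1% in every mount, including controls. Image your usual hyphae at your usual delay, and select the lowest concentration at which bundles are absent.

Rebuild the background set there, preferably from cells where you can also see tubulin, and confirm that runs resume after washout. The dose is not well established and reports from different labs are mixed, so trust only what you confirm in your strain.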